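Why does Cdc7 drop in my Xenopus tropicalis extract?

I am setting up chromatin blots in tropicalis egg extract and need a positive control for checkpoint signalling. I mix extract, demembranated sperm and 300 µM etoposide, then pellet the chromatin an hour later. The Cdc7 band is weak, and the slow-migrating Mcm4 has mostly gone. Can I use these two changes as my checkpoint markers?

Mixing everything at once is common, but it traps topoisomerase II on decondensing chromatin, stunts the nuclei and lowers bound Cdc7 independently of the checkpoint. Add sperm first, confirm nuclear formation by microscopy, and add etoposide at about 30 minutes.

Cdc7 normally outpaces checkpoint-driven dephosphorylation, so your Mcm4 change probably needs both the Cdc7 shortage and the checkpoint, even if caffeine reverses it.

Results vary between labs, so check this in tropicalis. Compare additions at 0, 15 and 30 minutes, with and without 5 mM caffeine, scoring nuclear size, Cdc7 and Mcm4 separately.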